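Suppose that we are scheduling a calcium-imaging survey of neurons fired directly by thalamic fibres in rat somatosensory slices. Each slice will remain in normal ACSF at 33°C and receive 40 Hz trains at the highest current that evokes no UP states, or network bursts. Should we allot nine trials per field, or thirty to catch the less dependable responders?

Both schedules assume that an input capped by one response is enough for another. A system held below its threshold gives almost no signal, however often it is tested. Thus tryptophan withdrawal switches on starvation genes in Chlamydia yet can miss a loss of downstream transcript that probably requires harsher starvation.

Here the cap comes from bursting. If direct targets need more current, thirty trials would mostly average their silence, and the survey would undercount them.

Mouse auditory slices, on limited evidence, often produce UP states before short-latency spikes, so lowering the current removes direct responders too. Because rat somatosensory cortex may differ, first schedule an intensity series with patch recordings. Unless reliable, pulse-locked spikes emerge well below burst threshold, spend the spare time on a solution change. Select a current that dependably evokes UP states, then introduce phosphate- and sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂. Require bursts to stop and the early field potential to stay unchanged, and then image at least nine trials.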